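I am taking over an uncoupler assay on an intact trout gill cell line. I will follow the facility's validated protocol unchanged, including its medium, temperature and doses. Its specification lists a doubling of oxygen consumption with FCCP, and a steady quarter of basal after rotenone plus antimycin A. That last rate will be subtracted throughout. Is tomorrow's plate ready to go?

A mammalian correction is being applied to non-mammalian cells, which makes me pause. If the blockers leave the process running, the correction removes the very thing I want. Intact Echinococcus multilocularis germinal layer cells can behave that way, inexplicably ignoring this pair while responding to uncouplers, so their residual rate can't be counted as non-mitochondrial.

But the trouble depends on a missing drop. My line has an established, clear plateau under precisely my conditions, which is when the correction is appropriate. About three quarters of basal will remain as a solid denominator. I'll run the plate as written and subtract the final rate as usual.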